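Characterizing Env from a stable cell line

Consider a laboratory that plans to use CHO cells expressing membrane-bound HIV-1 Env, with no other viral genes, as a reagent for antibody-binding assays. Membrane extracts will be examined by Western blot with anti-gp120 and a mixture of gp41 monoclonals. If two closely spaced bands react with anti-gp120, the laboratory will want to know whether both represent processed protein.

Probe a duplicate membrane with 2F5 at 2 µg/ml, provided that the Env carries its epitope in the membrane-proximal external region of gp41. A blank result with a gp41 mixture is not enough to identify both bands as gp120, even when free gp41 stains intensely.

The precedent is HIV-1 REJO particles from 293T cells. A seven-antibody cocktail reveals their free gp41 but neither member of the 120/140 kDa doublet, whereas 2F5 reacts weakly with the larger member. Uncleaved gp160 is the likely source of that signal. The discrepancy is unproven for CHO cells, other strains and other mixtures, so here 2F5 is the first probe to try and requires a check.

Beside the extract, run Env-free material and authentic gp160, the latter matched to the larger band by anti-gp120 intensity. A mixture that detects this standard but not the band provides real evidence against precursor. Where it misses both, and 2F5 stains both specifically and similarly, report the larger band as probably containing gp160.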